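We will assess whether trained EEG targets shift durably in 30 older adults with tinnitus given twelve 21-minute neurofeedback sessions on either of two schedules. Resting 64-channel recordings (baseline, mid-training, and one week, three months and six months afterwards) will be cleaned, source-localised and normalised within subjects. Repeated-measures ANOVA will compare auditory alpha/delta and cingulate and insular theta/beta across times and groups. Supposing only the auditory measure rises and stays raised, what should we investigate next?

We should next investigate why the cingulate and insular targets did not follow the auditory one, starting with whether participants ever gained control of them during training. The result would be read as a durable shift in auditory alpha/delta, with no detectable lasting shift in the other two targets.

The cingulate and insula lie deeper than much of the cortex that dominates scalp EEG, so their source estimates are noisier and more mixed with neighbouring activity. Feedback from them may have been too unreliable to learn from. If the targets shared a reward, participants could also have earned it mainly through auditory alpha, which is probably easier to change.

Might the ratios have concealed successful training? Theta and beta would have to move by nearly the same proportion, leaving their balance unchanged. That balance is the trained target, so such a change would still mean that the target had not shifted. Separate band powers would add description without altering this reading.

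We will therefore examine the session records for learning curves, reward contributions and signal reliability at each target. Control during sessions that disappears at rest would point to poor transfer or retention. No control despite a reliable signal would favour testing separate feedback for each region, or more sessions. An unreliable signal would call for better source estimation first. The follow-up trial should include sham feedback to establish how much of the auditory rise is specific to training.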